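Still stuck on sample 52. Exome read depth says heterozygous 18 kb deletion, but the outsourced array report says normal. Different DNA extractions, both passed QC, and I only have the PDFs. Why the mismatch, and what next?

Most likely the array has too few probes there, or 18 kb is below the provider's reporting cutoff, so "normal" doesn't exclude your deletion. An exome false positive comes next, especially with few exons or a pseudogene. A sample swap is less likely.

Check the PDF's stated resolution, then send the provider the coordinates and genome build and ask for probe-level log2 ratios. Even two probes near -1 would support it. Ask the exome lab about heterozygous SNPs inside the interval, which would argue against it.

To settle it, run qPCR with two assays inside the deletion and one outside, on both extractions if available, alongside normal controls. One copy in both confirms it, and two copies means an exome artefact. If the extractions disagree, check identity by STR typing.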